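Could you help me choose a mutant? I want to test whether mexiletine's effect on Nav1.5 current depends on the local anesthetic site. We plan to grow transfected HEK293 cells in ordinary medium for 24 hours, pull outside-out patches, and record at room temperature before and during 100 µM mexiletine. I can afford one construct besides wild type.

You are asking one residue to represent a whole binding region. That can mislead when a drug has a second action, probably because it then meets another protein conformation and uses other contacts. In Nav1.5, the current increase after a day in mexiletine survives F1760A but disappears with Y1767A.

That slow action needs a living cell exposed to the drug. Your drug reaches only excised patches, which have no supply of new channels, so you will be measuring acute block.

For that, F1760 is the main determinant. Make F1760A, apply identical pulse trains to both constructs, and compare fractional block against each patch's drug-free baseline. Expect much weaker block in the mutant.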